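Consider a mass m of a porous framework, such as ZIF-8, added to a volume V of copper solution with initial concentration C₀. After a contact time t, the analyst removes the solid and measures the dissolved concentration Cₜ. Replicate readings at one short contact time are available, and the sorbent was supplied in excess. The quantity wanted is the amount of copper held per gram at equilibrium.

These readings arise from copper moving both into and out of the solid. Conservation of copper gives C₀V = CₜV + mq, so uptake is q = (C₀ − Cₜ)V/m. Because Cₜ cannot be negative, C₀V/m is a ceiling, but nothing requires reaching it.

Differentiating gives dq/dt = −(V/m)dCₜ/dt. If capture is fast and the solid slowly becomes something that holds less, Cₜ falls and then rises, so q overshoots. Neither replication nor surplus sorbent excludes this. Early uptake therefore sets no floor under equilibrium uptake.

The pseudo-second-order law, dq/dt = k(qₑ − q)², with positive rate constant k and equilibrium uptake qₑ, never gives a negative slope and cannot represent release.

It follows that qₑ must be observed. Sample closely from 5 to 120 minutes and again at 6 and 24 hours, plot Cₜ, and use successive late values that agree within error. Check for transformation by diffraction, and balance both metals by weighing and digesting the solid.

For ZIF-8 near 2.5 g/L and 425 mg/L copper, qₑ can fall about 20–25% short of 30-minute uptake. Reports conflict, so verify this in your own system.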